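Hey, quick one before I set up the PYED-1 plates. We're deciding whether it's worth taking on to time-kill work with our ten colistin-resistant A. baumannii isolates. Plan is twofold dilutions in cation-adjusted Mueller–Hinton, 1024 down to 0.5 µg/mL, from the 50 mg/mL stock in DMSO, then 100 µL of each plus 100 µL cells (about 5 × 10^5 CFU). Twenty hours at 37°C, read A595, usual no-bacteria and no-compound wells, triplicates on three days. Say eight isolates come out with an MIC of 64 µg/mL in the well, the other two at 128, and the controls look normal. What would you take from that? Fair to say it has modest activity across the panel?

The first thing I'd check is the DMSO, since a no-compound well won't reveal solvent inhibition unless it is solvent-matched. From a 50 mg/mL stock, 64 µg/mL carries about 0.13% DMSO and 128 carries about 0.26%. Even your top well, 512 µg/mL after adding cells, has only about 1%. Stopping A. baumannii growth generally takes several percent or more, so the solvent is over tenfold too dilute to explain those endpoints.

The other detail is the inoculum. If you mean 5 × 10^5 CFU per well, that is 2.5 × 10^6 per mL, five times the usual final density. For standard conditions, use about 1 × 10^5 per 200 µL well. The heavier inoculum might raise the MIC by roughly a dilution, but it wouldn't create apparent activity.

So yes, modest, consistent activity across these ten isolates is a fair description, with an MIC50 of 64 and an MIC90 of 128 µg/mL. The two at 128 are only one dilution away, within normal assay variation, so I wouldn't treat them as a less susceptible group. These MICs show growth inhibition, leaving open whether the compound kills or whether such concentrations are tolerable to host cells. A small time-kill study is a reasonable next step, starting with two or three isolates at 0.5, 1, 2 and 4 times their MIC, with a vehicle control matched to the highest DMSO level, about 0.5% to 1%.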